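The reducing agent DTT is supposed to set the bottom of the scale for a fluorescent peroxide sensor in leaves. I read that in plants with altered redox balance it can oxidise the sensor instead, probably by provoking peroxide production. The floor rises, and those plants look less oxidised than they are.

My other reading concerned blots, where total AKT protein serves as the reference for its phosphorylated form. Hours of treatment with some AKT inhibitors can deplete the total, by an unknown route, inflating the ratio. Each standard behaves well in the control group and gives way in the group of interest.

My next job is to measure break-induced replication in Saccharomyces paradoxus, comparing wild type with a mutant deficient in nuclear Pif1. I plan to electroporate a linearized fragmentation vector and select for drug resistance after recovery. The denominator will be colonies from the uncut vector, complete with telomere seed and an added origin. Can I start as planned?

My standard is that circle, and my altered group lacks a protein that acts on telomeric DNA, which the circle contains. Good behaviour in wild type would therefore tell me little. Should its yield drop in the mutant, I would err upward, as with AKT, and could miss a repair defect.

In S. cerevisiae pif1-m2, a seed-bearing circle can produce no colonies although no repair is required. The seed is the probable cause, and I can only suspect the same in my species. So I will first try both strains with 100 ng of this circle and of a seed-free centromeric plasmid with the same marker, plating all of the mutant's seed-bearing transformation. If their relative yields are similar across strains, my plan stands. If the seed-bearing circle drops only in the mutant, I will normalize both strains to the seed-free plasmid, since ratios from different controls aren't comparable.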